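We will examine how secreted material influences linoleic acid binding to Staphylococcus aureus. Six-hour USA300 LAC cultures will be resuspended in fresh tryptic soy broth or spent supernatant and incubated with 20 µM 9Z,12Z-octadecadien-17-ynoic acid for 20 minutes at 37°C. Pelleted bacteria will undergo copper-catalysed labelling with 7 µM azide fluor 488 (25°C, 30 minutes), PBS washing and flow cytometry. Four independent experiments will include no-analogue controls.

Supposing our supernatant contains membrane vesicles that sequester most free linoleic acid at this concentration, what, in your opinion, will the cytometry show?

The fluorescence will reflect how much alkyne analogue remains associated with each bacterium after pelleting, labelling and washing, including any incorporated into its lipids. If vesicles hold most of the fatty acid, less is free to enter the cells during the 20-minute incubation.

One question is whether the analogue will be sequestered as linoleic acid is. It retains the eighteen-carbon chain, the carboxyl group and both cis double bonds, differing only in its terminal alkyne. This may modestly alter partitioning, but it would have to abolish most vesicle binding while sparing bacterial binding to erase the effect. That is unlikely when both depend largely on the same hydrophobic interactions. The bulky fluorophore is attached afterwards and cannot influence the initial competition.

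Another possibility is that loaded vesicles follow the bacteria and contribute signal. Free vesicles generally require far greater centrifugal force than cells, so most will be discarded before labelling, and individual stragglers should fall outside the bacterial scatter gate. Vesicles could adhere to cells or pass on some fatty acid, but cancelling the effect would require extensive transfer. Partial transfer would simply make the reduction smaller.

Spent medium also differs from fresh broth in nutrients and pH, which could change uptake and incorporation. Over this short exposure, that is more likely to adjust the size of the difference than to overcome the removal of most available probe, although it limits how much can be attributed to vesicles from this comparison alone.

The cytometry should therefore show clearly lower fluorescence in bacteria incubated in spent supernatant than in fresh broth, with the distribution shifted towards, but probably still above, the no-analogue control. The fall in background-subtracted median fluorescence need not match the sequestered fraction exactly. Removing vesicles from the supernatant should restore much of the signal, and adding them back should lower it again.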